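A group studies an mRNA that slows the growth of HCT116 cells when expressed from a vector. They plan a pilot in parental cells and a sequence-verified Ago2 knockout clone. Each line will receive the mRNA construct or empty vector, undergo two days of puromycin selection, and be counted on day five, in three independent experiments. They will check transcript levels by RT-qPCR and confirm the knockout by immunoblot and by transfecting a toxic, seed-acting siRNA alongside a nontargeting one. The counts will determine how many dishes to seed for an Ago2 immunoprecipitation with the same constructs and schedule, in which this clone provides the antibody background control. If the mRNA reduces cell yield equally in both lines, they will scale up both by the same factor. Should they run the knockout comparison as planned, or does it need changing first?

The counts have a narrow job, which is to predict how many cells each line will yield for the immunoprecipitation. The pilot uses the same constructs, clone and schedule, so most things that affect yield now will affect it the same way later. I care mainly about anything that would break that correspondence.

Ago1 and Ago3 remain in the knockout, and both can repress targets through seed pairing. If the mRNA acts through small RNAs, those proteins might carry enough of them to slow growth without Ago2. Equal inhibition in both lines would therefore not show that the effect is independent of RNA interference. But the group would conclude only that both lines need more dishes, and that holds whatever the mechanism. If yield halves, they need twice as many. The toxic siRNA might retain some activity for the same reason, but sequencing and the immunoblot establish whether Ago2 is absent, and absence is what an antibody background control requires.

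Could a peculiarity of the single clone mislead them? It might grow more slowly or transfect less well than its parent, which would matter if they were attributing a phenotype to Ago2. Here they need the behavior of this very clone, peculiarities included. Its empty-vector count supplies the baseline, and RT-qPCR will reveal any large difference in expression. Likewise, the day-five count mixes survival in puromycin with subsequent growth, but that combined yield is exactly what they will harvest.

HCT116 cells double about once a day, so the few days after selection allow a substantial slowdown to show as a difference of twofold or so. Three independent experiments should estimate that well enough to choose a whole number of dishes, and an effect too small to detect would hardly alter the seeding.

I cannot predict whether the knockout will be protected, but I am confident that either outcome gives them the number they need. They should run the comparison as planned.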